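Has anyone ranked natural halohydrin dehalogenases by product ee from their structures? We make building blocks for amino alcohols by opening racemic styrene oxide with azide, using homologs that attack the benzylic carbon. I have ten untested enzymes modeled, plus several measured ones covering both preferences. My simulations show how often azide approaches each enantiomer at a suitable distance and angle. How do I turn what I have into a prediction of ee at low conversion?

**Best answer:** Use your structures to calculate the competing transition states. The carbon being attacked carries a phenyl ring, which is a warning against relying on approach frequencies. As the bond forms, the ring can collide with the pocket, and its stabilizing effect depends on its orientation. Classical simulations stop short of that stage, so even thoroughly converged counts can be no better than guessing the major enantiomer.

Keep all ten candidates if you can afford to. From each model, extract roughly 300–350 atoms covering epoxide, azide, catalytic residues and pocket walls. Protonate according to the mechanism, cap severed bonds with hydrogens, and freeze selected edge atoms. Use identical atoms for both enantiomers.

Optimize the reactant complexes and each enantiomer's transition state at B3LYP-D3(BJ)/6-31G(d,p), trying several poses. At the same level, obtain frequencies, zero-point energies and SMD solvation with a dielectric constant of 4. Apply both corrections to single-point energies computed with 6-311+G(2d,2p).

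Using the lowest transition state for each route, take ΔΔE = E(unwanted) − E(wanted). Your initial product ee is approximately tanh(ΔΔE/2RT), so 90% needs a little over 7 kJ/mol at room temperature. Prefer big positive gaps, and check the height above the reactant complex to avoid picking a sluggish enzyme.

Then look for collisions with side chains, tight contacts between the nucleophile and ring hydrogens, a phenyl twisted out of conjugation, and a distorted attack angle. For water attack, contacts under about 2.7 Å are suspect and angles near 145° are typical, but azide may differ. Let the energies decide the ranking.

This procedure has only narrow, retrospective support from epoxide hydrolysis, so run your measured homologs before the unknowns. Insist that it reproduces both preferences, and treat differences within its errors as ties. Expect gaps to be off by several kJ/mol, making the favored enantiomer more dependable than the percentage.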